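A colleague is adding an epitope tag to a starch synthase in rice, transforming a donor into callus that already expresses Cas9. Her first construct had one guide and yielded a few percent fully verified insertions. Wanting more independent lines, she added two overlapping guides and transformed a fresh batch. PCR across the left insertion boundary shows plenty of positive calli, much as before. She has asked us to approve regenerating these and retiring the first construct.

Keep the first construct as the default. When a lone guide already delivers a few percent precise insertions, further cassettes may contribute no extra cutting and can reduce correct alleles severalfold. Her boundary PCR would miss that loss, because an insertion repaired properly on one side and wrongly on the other still gives a band.

Before regenerating anything, she should retest the positives with primers lying beyond both homology arms and sequence products of the expected full length. For each construct, she should divide the number of correct events by all independent transformants screened, and record the boundary-positive fraction separately.

This caution rests on limited Arabidopsis evidence, and findings differ among laboratories, so rice may behave differently. She can find out by transforming both constructs side by side, measuring indels at the target, and comparing precise counts with Fisher's exact test. A handful of events will leave the ranking uncertain. Any verified line is usable, but unless three guides prove better, she should get further lines by transforming more callus with the original.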